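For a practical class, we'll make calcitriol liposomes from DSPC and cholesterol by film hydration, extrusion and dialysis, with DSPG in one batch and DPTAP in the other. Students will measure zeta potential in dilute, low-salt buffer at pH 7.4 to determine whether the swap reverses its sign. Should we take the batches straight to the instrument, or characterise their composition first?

Best answer: People often worry about salt screening the charge, but your dilute buffer avoids that. You would, though, be using purified particles without knowing how much cargo survives. Purification discards whatever isn't held, which undermines any conclusion that rests on dose. Indeed, expect both batches to keep only about 2% of their calcitriol, probably because saturated chains crowd it out, where DOPC would keep about 60%. Anyone treating cells on the assumption of full loading would be out by about fiftyfold.

Your students are only asking about the sign of the surface charge. That is set by the lipid headgroups, and calcitriol is uncharged at this pH. Full or nearly empty, the DSPG vesicles will be negative and the DPTAP vesicles positive. Take them straight to the instrument.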